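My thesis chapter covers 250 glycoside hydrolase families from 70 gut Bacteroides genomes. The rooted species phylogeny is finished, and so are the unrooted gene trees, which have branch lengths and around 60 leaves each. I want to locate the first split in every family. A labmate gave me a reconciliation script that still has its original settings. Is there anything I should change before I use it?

Sort the families by transfer load before trusting that script's roots. Root them by minimal ancestor deviation (MAD), reconcile, and count transfers. For 60 leaves, keep the MAD root beyond roughly three transfers, or six if the tree is nearly error-free. Keep it for weakly supported trees too. MAD relies on branch lengths and tolerates both problems, whereas even tuned reconciliation deteriorates, with heavy transfer forcing its roots out toward the leaves.

For the remaining families, run the script with loss/duplication/transfer costs of 1/2/5. The customary 1/2/3 roots less accurately, even in bacteria that exchange genes often.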